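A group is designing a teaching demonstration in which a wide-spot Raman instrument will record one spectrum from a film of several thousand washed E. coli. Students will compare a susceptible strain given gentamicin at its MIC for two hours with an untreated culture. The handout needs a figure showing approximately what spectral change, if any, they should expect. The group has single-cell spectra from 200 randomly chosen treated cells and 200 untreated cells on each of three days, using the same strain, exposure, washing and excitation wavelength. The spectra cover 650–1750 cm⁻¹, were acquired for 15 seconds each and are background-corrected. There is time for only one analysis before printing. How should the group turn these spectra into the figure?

A wide spot collects light from thousands of cells at once, so its spectrum is approximately the sum of their individual spectra. Your cells were chosen randomly, with matching strain, treatment, washing and wavelength, which makes their average a natural stand-in for the film.

Single-cell analysis often involves normalizing every spectrum and then separating cells by clustering or classification. That serves questions about individuals, but the film gives more weight to cells that scatter more, and it cannot pick out responders. If only some cells respond at the MIC, a plain mean dilutes their contribution much as the film will. Mixed responses are therefore no reason to avoid averaging.

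Fifteen-second spectra may be noisy, but averaging 200 reduces independent noise about fourteenfold. Laser damage is conceivable, though nothing you describe points to it, and both groups received the same acquisition time. Film thickness will change overall brightness, which scaling the finished averages largely handles. The classroom instrument may also broaden bands or alter their relative heights, but that is tolerable in an approximate guide.

What could mislead students is a small difference that belongs to one day's cultures. You have three biological replicates, so error bars based on 600 independent cells would overstate how reliably a new culture will reproduce it.

I would average the background-corrected spectra for each condition and day, then scale each of those six means to the same area over 650–1750 cm⁻¹. Overlay the overall treated and untreated means, and plot treated minus untreated underneath, with any magnification labelled. As the one check, draw the three daily differences faintly behind that curve and mark only features that agree across days. If none do, the caption should tell students to expect no clear change. I'm fairly confident this will predict the direction of any substantial change, and less sure of its exact size.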